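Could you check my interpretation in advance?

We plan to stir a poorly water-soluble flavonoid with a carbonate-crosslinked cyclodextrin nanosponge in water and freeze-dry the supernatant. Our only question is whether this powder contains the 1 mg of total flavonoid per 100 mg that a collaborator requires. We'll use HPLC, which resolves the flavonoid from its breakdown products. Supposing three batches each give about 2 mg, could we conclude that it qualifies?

Degraded material might ordinarily pad the figure, but your separation excludes it. I did pause over filling an insoluble host from a liquid that hardly dissolves the guest. Such hosts probably take up only dissolved molecules, so they can end up far below capacity. With nanosponges and flavonoids, an ethanol soak and filtration can load about ten times more than your route.

That may well be true of your polymer, and would matter if you were reporting its capacity. But you are asking whether this particular powder clears a minimum, and a richer powder made another way cannot change its content. Yes, it would qualify. Prepare it in water as planned, and report the three values against the requirement.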